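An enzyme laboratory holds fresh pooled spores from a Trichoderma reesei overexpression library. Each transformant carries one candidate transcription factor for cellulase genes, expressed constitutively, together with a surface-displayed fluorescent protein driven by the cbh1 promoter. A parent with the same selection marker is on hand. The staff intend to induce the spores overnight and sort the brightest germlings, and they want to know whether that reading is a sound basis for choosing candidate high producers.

Reporter brightness arises from transcription followed by protein synthesis, processing and export. Early in induction the load on the later steps is light, so differences in brightness should mostly reflect promoter activity.

It follows that changes to glycosylation, degradation or metabolism may stay invisible in germlings, probably because they matter only once secretion is heavy. Such libraries call for several days of induction and conversion to protoplasts. Here, however, the clones differ in transcription factors, which act on the cellulase promoter from the start of induction. Their effects can already be read in germlings, and the intended sort is appropriate.

Induce pool and parent for about 13 hours in 2% lactose with 0.003% sophorose. Filter out clumps, gate on single germlings of similar size, and collect the brightest from the tail beyond the parent. These cells fit the nozzle intact, so there is no reason to accept the losses of wall digestion. Confirm the candidates by measuring endoglucanase in flasks around day five, normalized to mycelial protein and compared with the marker-matched parent.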